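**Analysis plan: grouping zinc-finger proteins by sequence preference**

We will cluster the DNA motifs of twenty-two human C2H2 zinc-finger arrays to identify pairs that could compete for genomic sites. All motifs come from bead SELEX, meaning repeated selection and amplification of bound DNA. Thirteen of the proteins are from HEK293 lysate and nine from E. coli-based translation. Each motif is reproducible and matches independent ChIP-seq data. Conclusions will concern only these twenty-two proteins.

Protein source would matter if we were seeking new motifs or interpreting missing ones. In bead SELEX on human C2H2 arrays, both of our sources succeed less than a fifth of the time, against approximately half for wheat germ extract.

Here, every protein already has a confirmed motif, and no conclusion rests on a failed selection. Sequence preferences also agree closely between sources that work. We will therefore pool all twenty-two motifs without remaking any protein, calculate pairwise similarity over offsets and both orientations, and cluster them as usual.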